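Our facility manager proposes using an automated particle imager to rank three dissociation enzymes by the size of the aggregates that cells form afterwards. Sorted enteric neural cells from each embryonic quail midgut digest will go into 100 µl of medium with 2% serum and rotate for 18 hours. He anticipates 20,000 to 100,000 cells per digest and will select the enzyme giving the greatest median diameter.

Each diameter the imager records comes from cells gathering in a suspension whose density, in this plan, is set by digest yield. Size stays roughly level at 0.17–0.5 million cells/ml, but at 0.67–1.0 million the aggregates are smaller and much more numerous, however they are measured. The enzyme releasing the most cells could thus rank last. He should record yield separately, keep sorting gates, rotation speed and timing identical, and pool or dilute each enzyme's digests to load 30,000 cells per 100 µl before ranking them.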